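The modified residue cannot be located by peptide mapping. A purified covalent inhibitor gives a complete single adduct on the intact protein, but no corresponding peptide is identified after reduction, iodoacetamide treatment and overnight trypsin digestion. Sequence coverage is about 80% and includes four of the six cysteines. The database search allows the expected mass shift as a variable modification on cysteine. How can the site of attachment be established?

The site is most likely one of the two uncovered cysteines, although the adduct may also be lost during preparation. To distinguish these, take labelled protein through the workup without trypsin, checking its intact mass after each step.

1. If the adduct survives, the peptide is probably too short, long or hydrophobic to detect. Use an in silico digest to choose a protease covering both missing cysteines, usually chymotrypsin or Glu-C. Use low-binding tubes and extend the gradient to 80% acetonitrile.

2. If the adduct disappears, replace any DTT with 1 to 2 mM TCEP, avoid heating, and digest for two to four hours near pH 7. For very labile adducts, omit reduction and alkylation and use pepsin at pH 2.

3. If the adduct survives and coverage is complete, the search may be missing it. Make carbamidomethylation variable, since a fixed setting can add 57 Da on top of the inhibitor mass. Look for inhibitor fragment ions and neutral losses, and run an open search to include other residues.

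Digest a DMSO control alongside. With complete, stable labelling, the unmodified peptide should vanish from the treated sample, identifying the region even if its modified form is never seen.

If ambiguity remains, mutate each candidate cysteine to serine and look for loss of labelling, confirming that the mutants still fold.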